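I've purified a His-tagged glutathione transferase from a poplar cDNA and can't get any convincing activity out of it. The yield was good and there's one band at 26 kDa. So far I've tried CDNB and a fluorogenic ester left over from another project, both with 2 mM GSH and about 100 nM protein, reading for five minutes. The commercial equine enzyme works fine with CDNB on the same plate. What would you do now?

I'd repeat CDNB with much more enzyme and check which GST class the sequence belongs to. My best bet is a sound protein that handles these substrates poorly. Many plant GSTs are far slower on CDNB than the equine enzyme, and five minutes at 100 nM could easily miss them.

Try 0.5, 2 and 5 µM protein with 1 mM CDNB and your 2 mM GSH at pH 6.5, reading for 20 minutes against storage buffer blanks. A net rate that scales with protein settles it. Put the ester aside, since a negative there says little.

Let the class choose the next substrate. Lambda GSTs and dehydroascorbate reductases have a catalytic cysteine and usually little or no CDNB activity, so try hydroxyethyl disulfide coupled to glutathione reductase and NADPH at 340 nm, or dehydroascorbate reduction at 265 nm. For tau or phi, try benzyl isothiocyanate at 274 nm in a UV plate. Coupled cumene hydroperoxide reduction suits these and theta enzymes.

If those fail, suspect the preparation. Treat with 5 mM DTT, desalt and retest, then look for folding and GSH binding by thermal shift. Confirm identity by mass spectrometry too, because E. coli SlyD binds nickel and runs near that size. If it is the right protein and folded, cleave or move the tag, particularly if it is N-terminal, near the glutathione site.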